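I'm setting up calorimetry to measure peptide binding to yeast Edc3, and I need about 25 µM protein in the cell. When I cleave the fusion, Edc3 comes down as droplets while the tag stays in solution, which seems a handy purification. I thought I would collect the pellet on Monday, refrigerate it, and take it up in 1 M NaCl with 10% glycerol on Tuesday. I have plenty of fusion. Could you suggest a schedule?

Resuspend the pellet in arginine immediately, within an hour of the droplets forming. Edc3 condensates resist both salt and glycerol, and by Tuesday they will need more arginine or may be partly unrecoverable. Extra buffer is unlikely to rescue them, because Edc3 condenses below 1 µM. Plan on one day for the pilot and another for preparation and measurement together.

1. Leave the bulk tagged. Cleave a small portion at your working concentration in 25 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP.
2. Within the hour, give aliquots pH-adjusted arginine at 0, 50, 100, 250, 500 or 750 mM, holding protein concentration constant. Include your salt and glycerol conditions for comparison.
3. Look for droplets under the microscope, then spin. Divide each supernatant's Edc3 gel band by the band from the same volume of unspun mixture. Pick the lowest arginine level that recovers nearly everything.
4. Confirm that a fresh trial pellet redissolves at 25 µM. These concentrations are only suggestions, preparative yield is not assured, and a more concentrated stock may need more arginine. If the pellet resists, cleave in arginine after checking the protease, and remove the tag by chromatography in that buffer.
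5. If the trial works, cleave the batch without additive, pellet promptly, rinse briefly and resuspend at once. Clarify, and keep every fraction until you know where Edc3 is.
6. Titrate that day. Do not dialyze the arginine away, as the droplets can return. Put the peptide in identical buffer and run a peptide-into-buffer control, since mismatched arginine produces heats of dilution.
7. Check oligomer mass, aggregates and binding against Edc3 that never condensed. Repeat at a second workable arginine concentration, because it may weaken native interactions.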